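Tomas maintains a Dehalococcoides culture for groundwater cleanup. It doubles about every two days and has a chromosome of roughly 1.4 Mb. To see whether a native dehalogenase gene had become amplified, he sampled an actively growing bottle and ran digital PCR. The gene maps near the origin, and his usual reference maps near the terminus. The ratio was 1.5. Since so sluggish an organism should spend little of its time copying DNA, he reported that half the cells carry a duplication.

The report is premature. Slow growers may also replicate slowly, so unfinished chromosomes alone could give a single origin-proximal gene a ratio of 1.5. Tomas should duplex his target with a known single-copy gene within about 10 kb, outside the suspected duplication. For each channel he should calculate λ = −ln(negative droplets/total droplets), then take λ_target/λ_neighbor. He should also measure both target/neighbor and neighbor/terminus in the unamplified parent at the same growth stage. If target/neighbor is near 1 and neighbor/terminus is similarly raised in both cultures, position explains his result.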